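Bee venom phospholipase is used to clip one fatty chain from a radiolabelled lipid. Some product can also lose its labelled phosphate, probably to a contaminating enzyme. The by-product is then invisible, and one clean radioactive spot overstates purity.

Likewise, a bulky tag is used to reveal extra sulfur on proteins. During tagging, linked protein pairs can separate, probably because a sulfur bridge breaks, and appear to have been single all along. Each procedure makes a second change that its readout cannot expose.

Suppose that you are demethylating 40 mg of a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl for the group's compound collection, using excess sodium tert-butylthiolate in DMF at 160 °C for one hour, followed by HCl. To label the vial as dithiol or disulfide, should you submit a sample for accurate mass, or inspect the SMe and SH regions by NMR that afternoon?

Here too, a reactive step would be judged by a signal that several products share. This treatment can remove one sulfur and give chiefly the dibenzothiophene, although its scope and mechanism are unknown. Absent SMe and SH peaks would reassure you just as the single spot does, and the vial would wrongly read "disulfide". Choose the mass measurement.

1. Establish the sulfur count first, with soft ionization. From starting mass M, the dibenzothiophene is M − 62.019.
2. While waiting, examine the protons ortho to the biaryl bond. A narrow signal near δ 8.2–8.7 suggests the deshielded bay of a closed ring.
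3. Add sulfur analysis if fragmentation could explain the missing atom.
4. Only if both sulfurs remain, choose between dithiol, M − 28.031, and disulfide, M − 30.047.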